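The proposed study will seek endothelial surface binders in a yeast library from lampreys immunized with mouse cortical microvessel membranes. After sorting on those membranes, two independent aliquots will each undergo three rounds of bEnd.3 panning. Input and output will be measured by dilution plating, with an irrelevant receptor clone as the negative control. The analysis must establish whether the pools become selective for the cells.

Subtract on decellularized bEnd.3 matrix from the first round through the last, and make cell recovery relative to matrix recovery the primary outcome. Such libraries can start with an approximately threefold bias toward matrix, which comparison with the negative clone on cells leaves hidden.

Matrix will come from cultures at about 90% confluence given 5% dextran sulfate (about 500 kDa) for 4–6 days, stripped without enzymes and checked for retention. Yeast will spend two hours on blocked matrix at 4°C, and the unbound portion will immediately spend two hours on blocked cells.

For each aliquot and round, calculate M as matrix-bound yeast divided by yeast applied to matrix, and C as cell-bound yeast divided by yeast applied to cells. Report M, C and C/M. The ratio can exceed ten within three rounds. The negative clone will serve only to define background.

A rise will be attributed to the whole procedure, because subtraction's separate contribution has not been determined. Advance pools to clone screening when C clearly exceeds both M and background.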